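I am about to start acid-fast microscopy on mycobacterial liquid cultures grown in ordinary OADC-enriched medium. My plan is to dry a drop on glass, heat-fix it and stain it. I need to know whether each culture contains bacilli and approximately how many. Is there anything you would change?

Yes, expose the slides to UV-C before staining. Heat and albumin alone let much of the smear wash away, causing undercounts and false negatives. UV-C turns the medium's own albumin into an effective adhesive.

Dry 30–50 µL over a 1 cm circle and heat for 2 hours at 65°C. Irradiate it uncovered, face up, for 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp. Lamps vary, so compare counts and staining against shielded slides. Treat every slide as potentially infectious.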